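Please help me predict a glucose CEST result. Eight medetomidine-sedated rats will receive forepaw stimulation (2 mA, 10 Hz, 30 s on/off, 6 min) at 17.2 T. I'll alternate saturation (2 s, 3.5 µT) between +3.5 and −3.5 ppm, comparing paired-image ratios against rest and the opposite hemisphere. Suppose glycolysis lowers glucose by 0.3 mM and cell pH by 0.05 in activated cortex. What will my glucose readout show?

I first ask what the saturation pulse actually touches. Glucose hydroxyls resonate mainly around 1.2 ppm from water, with smaller contributions between 2 and 3 ppm. At +3.5 ppm I catch only their broad tail, so losing 0.3 mM would raise S(+3.5)/S(−3.5) by a few hundredths of a percent, as a rough estimate.

The same pulse saturates macromolecules, and its negative partner hits aliphatic protons. Those backgrounds are large, but their abundance hardly changes in 30 s, so they should mostly subtract. Protein amides, however, sit directly at +3.5 ppm, and their exchange is base-catalysed. A pH fall of 0.05 slows it by about 11%. Acting on an amide effect of a couple of percent, that raises the ratio by roughly 0.2%, several times the glucose contribution. At 3.5 µT I also saturate glutamate amines near 3 ppm. These exchange so quickly that slowing them can improve their labelling, pushing the ratio down by a potentially similar amount. Neither rest nor the opposite hemisphere removes these effects, because the acidification occurs only during activation.

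The stimulus also changes blood oxygenation. Common BOLD scaling should largely divide out on the block plateaus, while a water shift of around a hertz could leave a few hundredths of a percent. That is smaller than the individual pH terms, but already enough to rival glucose here.

I therefore expect your readout to show a small, mainly pH-weighted change in the contralateral cortex, at most a few tenths of a percent, which will not measure the glucose fall. The amide response raises the ratio and would mimic glucose consumption, although at this power amines could cancel or reverse it, so the net sign needs measuring. For glucose sensitivity, I would move to about ±1.2 ppm, add dynamic frequency correction, and retain 3.5 ppm at lower power as a pH check, since hydroxyl exchange also depends on pH.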